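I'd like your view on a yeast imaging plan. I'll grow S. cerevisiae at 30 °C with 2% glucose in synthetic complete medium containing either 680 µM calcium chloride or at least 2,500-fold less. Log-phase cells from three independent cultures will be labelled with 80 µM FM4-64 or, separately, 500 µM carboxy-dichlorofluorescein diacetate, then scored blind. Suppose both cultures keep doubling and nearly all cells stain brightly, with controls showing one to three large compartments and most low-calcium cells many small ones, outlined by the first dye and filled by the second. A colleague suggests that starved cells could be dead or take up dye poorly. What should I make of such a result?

Death or poor uptake would have to affect most low-calcium cells to explain a pattern seen in most of them. Continued doubling argues against that, as does the staining. FM4-64 reaches the vacuolar membrane through active endocytosis, while the fluorescein derivative must be hydrolysed and retained within an intact compartment. Dead cells tend to stain diffusely or fail to retain dye, and poor uptake would give dim cells. Neither would produce bright, sharply bounded compartments in nearly every cell.

A subtler possibility is that low calcium slows endocytic traffic, leaving FM4-64 in endosomes that resemble small vacuoles. However, the second dye enters independently of endocytosis and would then still reveal one to three large vacuoles. Instead, it also shows many small compartments. Because the dyes are applied separately, neither can be causing the pattern seen with the other.

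The result should be read as vacuolar fragmentation in living, dividing cells under calcium limitation, at about 0.27 µM or less. The colleague's explanation does not fit these observations. Whether the fragmentation reflects reduced fusion or increased fission remains a separate question.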